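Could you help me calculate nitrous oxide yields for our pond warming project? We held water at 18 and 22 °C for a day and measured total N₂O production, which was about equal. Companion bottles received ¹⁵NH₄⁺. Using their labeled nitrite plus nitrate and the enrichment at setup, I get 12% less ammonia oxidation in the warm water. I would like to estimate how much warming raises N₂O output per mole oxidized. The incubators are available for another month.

Most people would divide straight away and announce a yield about 14% higher. However, that increase comes entirely from your denominator. Warming could accelerate ammonium regeneration, thinning the label and lowering apparent oxidation, however clean the regressions look.

I would secure the denominator first.

1. Repeat both temperatures, including the N₂O measurements. Give all bottles matching ammonium and nitrite additions, with parallel sets carrying ¹⁵N in one or the other.
2. Quantify both isotopes in nitrite and nitrate at four times from zero, clearing nitrite with sulfamic acid before nitrate analysis.
3. If feasible, follow ammonium's ¹⁵N fraction and replace the setup value with its time average.
4. From the ¹⁵NO₂⁻ set, obtain nitrite oxidation as N = Δ[¹⁵NO₃⁻]/(fΔt), where f is nitrite's mean labeled fraction. Ammonia oxidation is then Δ[¹⁴NO₂⁻]/Δt + (1 − f)N. Check that nitrate accounts for the lost nitrite label, since algae may take some.
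5. Recalculate yields using these rates.

Claim a higher yield only if it remains. Your present data cannot settle this, and no standard correction will rescue them.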